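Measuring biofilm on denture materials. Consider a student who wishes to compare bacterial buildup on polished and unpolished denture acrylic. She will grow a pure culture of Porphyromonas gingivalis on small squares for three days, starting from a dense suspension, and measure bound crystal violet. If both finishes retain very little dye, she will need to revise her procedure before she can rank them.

The dense starting suspension is what would catch a specialist's eye. For strain ATCC 33277 alone on Thermanox, extra cells can lessen or abolish biofilm formation, yet an A600 of 0.01 gives clear staining after three days of daily partial medium changes. Whether acrylic behaves similarly is not established. Before thickening the suspension, she should seed replicate squares from one culture at 0.01 and at her usual density, handle them identically, and compare staining after subtracting medium-only squares. Where dense seeding gives clearly less stain, she should try 0.01 as her first correction.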